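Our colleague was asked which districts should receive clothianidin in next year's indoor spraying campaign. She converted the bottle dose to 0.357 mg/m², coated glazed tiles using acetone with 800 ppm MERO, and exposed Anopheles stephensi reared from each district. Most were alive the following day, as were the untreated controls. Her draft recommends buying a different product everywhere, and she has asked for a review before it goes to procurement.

The purchase cannot rest on these counts, because fully susceptible mosquitoes would probably survive those tiles too. Her conversion is reasonable for a pyrethroid in plain acetone, but insecticides that depend on MERO can need some 10–200 times more material on a tile. Clothianidin also responds much more strongly to the MERO level there than in a bottle.

She should first try 2000 ppm MERO, verify that it is harmless by itself, and adopt one level for every solution. Even then, the bottle dose will probably kill only a minority. She therefore needs to expose a susceptible colony to a fivefold series spanning 500 to roughly 0.006 mg/m², with one hour of drying, 30 minutes of contact and scoring at 24 hours. After filling in the transition and confirming near-complete kill on separate coating batches, she can set a provisional dose at twice the LC99.9, the concentration killing 99.9%.

The districts should then be retested beside that colony and standard bottles. Tile evidence is sparse and no tile discriminating dose is validated, so the resistance findings sent to procurement should come from the standard assays.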